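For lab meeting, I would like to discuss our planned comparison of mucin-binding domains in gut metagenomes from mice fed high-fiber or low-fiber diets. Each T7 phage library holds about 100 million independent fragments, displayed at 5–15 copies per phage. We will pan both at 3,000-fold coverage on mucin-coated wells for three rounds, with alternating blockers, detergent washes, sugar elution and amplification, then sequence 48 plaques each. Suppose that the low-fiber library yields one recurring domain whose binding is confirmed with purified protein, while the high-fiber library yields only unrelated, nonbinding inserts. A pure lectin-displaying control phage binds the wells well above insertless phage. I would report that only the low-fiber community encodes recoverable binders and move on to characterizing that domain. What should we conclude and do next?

The low-fiber domain looks real, because purified protein binds without any help from the phage. What I need to examine is the empty result from the other library, since the word "only" rests entirely on it.

Could I have sampled too little of that library? At 3,000-fold coverage, a typical clone enters as thousands of particles, so absence from the input is unlikely. Could the wells be bad? The lectin control binds and the other library yielded a binder, which argues against that. Blocker binders should be discouraged by alternation, and no recurring insert of that kind appeared.

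But my control is a pure phage stock, and it only shows that binding exceeds background. A real clone starts at one in a hundred million and must survive washing, come off with the sugar and compete during amplification. To appear reliably among 48 plaques, it must reach several percent, which takes well over a hundredfold enrichment in each of three rounds. A clone enriching thirtyfold per round would look excellent in a pure binding test, yet finish near three in ten thousand. I would then almost certainly pick only unrelated nonbinders, exactly as supposed here.

Does the low-fiber success show that the selection is sensitive enough? It shows that one domain got through, perhaps an unusually abundant, tight or fast-growing one. If recovery is marginal, one hit against none could easily arise from two communities equally rich in binders. I think that is a serious possibility, and I can test the sensitivity directly.

I will tell the meeting that we recovered one confirmed binder from the low-fiber library and that the high-fiber result is inconclusive. Characterization can proceed, but before making any comparison I will spike the lectin phage into the high-fiber library at one in a hundred million and repeat the full selection, tracking it by PCR through to the 48 plaques. If it is missed, the negative says little. If it is recovered, I can report that we detected no comparably selectable binder in that library.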